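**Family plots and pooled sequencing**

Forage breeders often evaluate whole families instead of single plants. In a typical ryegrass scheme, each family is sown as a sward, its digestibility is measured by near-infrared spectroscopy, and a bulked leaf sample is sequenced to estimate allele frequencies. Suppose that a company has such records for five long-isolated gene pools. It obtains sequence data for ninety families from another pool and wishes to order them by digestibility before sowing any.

The family is the unit of prediction, but the reasoning is the same as for individuals. Construct a relationship matrix G from the centred allele frequencies of all families, old and new. Correct digestibility for field design without removing genetic differences between gene pools. Then fit the genomic BLUP model y = μ + u + e, where Var(u) = Gσ² and μ alone is fixed, and order the new families by predicted u.

A fixed gene-pool effect looks innocuous, since all the candidates share one origin. However, it alters the implied marker effects, which can no longer draw on contrasts between pools, and the usual result is a modestly poorer ordering. Fixed principal components carry a rarer but larger risk, as an unshrunk slope along an axis that barely varies in training may mislead badly in new material.

Neither weakness is likely to appear when families are assigned to validation folds at random. Support for this default varies among datasets, so verify it by predicting each gene pool from the others. Compare correlations within the excluded pool, weigh the worst case alongside the average, and add fixed terms only for dependable gains.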